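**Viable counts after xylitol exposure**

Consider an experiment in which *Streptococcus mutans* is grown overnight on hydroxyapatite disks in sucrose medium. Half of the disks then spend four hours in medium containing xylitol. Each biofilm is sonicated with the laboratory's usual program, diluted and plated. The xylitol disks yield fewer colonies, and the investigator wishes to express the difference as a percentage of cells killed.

First check that both groups came apart. Within four hours, xylitol can make this biofilm resist sonication, apparently by inducing a lectin, GbpC, that fastens cells to existing glucan. A program adequate for controls then leaves clumps. Each gives only one colony, which should exaggerate killing.

Sonicate spare disks from both groups for 4, 8, 12 and 16 ten-second cycles, and examine the suspensions microscopically. Adopt for every disk the shortest program that reduces the toughest group to singles and pairs. Verify that it does not lower control viability, then repeat the counts.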